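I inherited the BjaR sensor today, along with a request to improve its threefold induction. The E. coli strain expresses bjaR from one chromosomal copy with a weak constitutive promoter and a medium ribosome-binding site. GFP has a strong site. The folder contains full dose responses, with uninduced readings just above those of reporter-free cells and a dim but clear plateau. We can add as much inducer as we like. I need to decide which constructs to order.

Could there be too much activator? That happens when a strong promoter on a high-copy plasmid floods the cell with BjaR, causing leak and sometimes suppressing output. Drastically weakening translation helps there. Here I have one weakly transcribed copy and hardly any leak, so weakening would probably just cost signal. I will go ahead with the ordinary fix and raise expression.

I will order one version with the strong ribosome-binding site B0034 on bjaR and another that also has a moderately stronger promoter. Both stay in the chromosome, and the reporter stays as it is.

I will titrate inducer on both alongside the parent, calculate background-corrected fluorescence per optical density, and fit Hill curves for baseline, plateau and half-maximal concentration. The best induced-to-uninduced ratio at our working dose wins. With baselines this low, I need replicate reporter-free controls to avoid dividing by noise.

If the baseline begins rising proportionally faster than the plateau, I have gone far enough. If the plateau never moves, I will examine the reporter promoter next.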